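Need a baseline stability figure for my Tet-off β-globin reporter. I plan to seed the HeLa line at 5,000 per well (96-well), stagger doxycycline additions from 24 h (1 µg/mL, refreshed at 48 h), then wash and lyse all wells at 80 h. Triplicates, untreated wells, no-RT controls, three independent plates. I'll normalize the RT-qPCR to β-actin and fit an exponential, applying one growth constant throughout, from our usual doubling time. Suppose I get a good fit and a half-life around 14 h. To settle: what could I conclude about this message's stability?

Once transcription stops, the reporter-to-actin ratio falls through both degradation and dilution by growth, so the decay constant is the fitted rate minus the growth constant. A corrected half-life of 14 h means about 0.05 per hour. Taking a doubling time of roughly 24 h, growth adds 0.03 per hour, and the raw ratio would halve in about 9 h.

Could doxycycline slow growth enough to distort this, given that exposures range up to 56 h? At 1 µg/mL, a routine Tet-system dose, any effect on HeLa growth should be small. Differences in cell number at lysis divide out with β-actin, leaving only the change in dilution rate. Even a 10% slowdown would shift that by roughly 0.003 per hour, moving the half-life by less than an hour. Any slowing as the wells fill near the end is shared by the untreated wells, and limits the precision of the correction without making a short-lived message look long-lived.

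The longest chase covers four half-lives, which is ample for the fit, and the hour or so needed for shutoff is minor on this scale. I'll fit each plate separately and report the mean and spread of the three estimates.

I could conclude that the reporter is a stable message in these cells, as expected for β-globin, with a growth-corrected half-life of about 14 h. That is a sound baseline for comparing destabilized variants under the same conditions.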